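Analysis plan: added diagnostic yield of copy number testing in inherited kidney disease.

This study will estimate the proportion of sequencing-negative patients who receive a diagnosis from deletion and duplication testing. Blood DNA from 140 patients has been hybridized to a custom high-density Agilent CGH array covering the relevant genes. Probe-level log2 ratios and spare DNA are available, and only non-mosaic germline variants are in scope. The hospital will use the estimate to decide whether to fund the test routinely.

The usual approach is to count diagnoses from a stringent call set, but this would understate the yield. ADM-2 scores scale approximately as |mean log2 ratio| × √(probe count) / noise, favouring extended, weak artifacts over real variants of two to five probes. Moving from threshold 6 to 8 can remove about half the true calls, and confirmation of the survivors cannot restore them. We will therefore proceed as follows.

1. We will aim for a derivative log ratio spread no greater than 0.2 and repeat arrays measuring 0.3 or higher.
2. ADM-2 will run at threshold 6, using centralization and GC correction without Fuzzy Zero. Candidates will need two or more probes and an absolute mean log2 ratio exceeding 0.3.
3. Our principal filter will require at least one third of a candidate's probes to reach +0.5 for gains or −0.8 for losses, including at least two in three-probe candidates. Weak artifacts rarely come this near the theoretical +0.58 and −1.
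4. Two readers will examine all profiles, including uncalled target genes, and rate candidates as likely, possible or unlikely relative to neighbouring probes and background noise.
5. Potentially diagnostic variants will undergo qPCR, however convincing they appear, with particular caution near centromeres.

Support for the filter is limited, so before locking the settings we will compare how many confirmed and refuted calls each option preserves. Controls will include small known variants, since large ones cannot distinguish the options. If real variants show compressed ratios, we will ease the probe cutoffs. Suspected mosaic samples will be assessed separately without amplitude filters.

Yield will be the number of patients with a confirmed, causative finding divided by the number successfully tested, with a 95% confidence interval. Unresolved candidates will be listed separately. Because a single hybridization may miss a fifth to a half of calls, we will replicate a subset and present the estimated miss rate beside the yield.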